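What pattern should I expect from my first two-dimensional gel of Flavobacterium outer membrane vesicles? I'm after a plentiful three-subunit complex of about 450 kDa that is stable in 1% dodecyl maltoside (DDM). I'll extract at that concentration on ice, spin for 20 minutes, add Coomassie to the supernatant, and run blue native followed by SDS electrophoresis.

Most people would fear that the detergent will split the complex, but yours tolerates that concentration. I'd look instead at your having only one cleanup step, which selects for solubility alone. Anything else that dissolves rides into the gel, where a large excess can interfere with migration.

Vesicles bring a good deal of lipid, and this may be why their extracts can smear even after spinning. You could therefore see three horizontal streaks instead of a column of three spots, with nothing to show that the subunits travel together. Abundance won't protect you.

Washing the extract before the dye goes in can make that column visible. Set some aside, and dilute the rest roughly tenfold with cold native sample buffer containing 0.5% DDM. Bring it back to its starting volume in a 100 kDa regenerated cellulose concentrator, trying short spins at 3,000 × g. Recheck the protein concentration, and add 0.5 µl of 5% Coomassie G-250 per 20 µl immediately before loading. I can't promise the gain in your organism, so run an equal load of the reserved extract and see whether washing tightens the three spots.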